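Dear student,

When does a blank result mean that nothing is there? Yeast geneticists detect restored wall chitin by growth inhibition with the dye calcofluor. On rich medium, a moderate dose misses partial restoration, while more dye can inhibit strains with no extra chitin. They do better by changing the medium and measuring chitin itself.

Biochemists staining gels for hydrogenase meet something similar. The few percent of hydrogen in an anaerobic chamber reveals some complexes but can leave a major one invisible, probably because it needs more. Pure hydrogen brings it out. In both cases, conditions adequate for strong responders conceal the others.

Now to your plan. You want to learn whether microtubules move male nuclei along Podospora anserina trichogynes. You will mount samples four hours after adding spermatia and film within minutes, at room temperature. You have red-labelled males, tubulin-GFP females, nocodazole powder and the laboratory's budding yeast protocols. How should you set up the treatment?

The temptation is to lift a strength from another organism's recipe, although a less responsive target may show nothing at that strength. Yeast's 50 µM would be your chamber gas, and the trichogyne your invisible complex. Nuclei riding on surviving bundles would seem not to need them. Unlike the chitin workers, you should raise the dose, but borrow their caution about toxicity and their habit of measuring the target directly.

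Podospora can keep its bundles at 175 µM and need about 350 µM for immediate depolymerization. The reason is unknown, and not every laboratory finds the same, so see for yourself. Make a 33 mM stock in DMSO, since a 10 mM stock would mean 3.5% solvent. Mount your females in roughly doubling doses from 30 to 350 µM, watching for crystals. Take the lowest that empties trichogynes of bundles before filming starts, match the DMSO in controls, and test recovery after washout.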